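At a glance, natural killer cells grown with activated T cells can be mistaken for T cells, because they carry the marker CD3. They actually collect it during contact. The general point is that a transferable marker cannot establish a cell's identity by itself.

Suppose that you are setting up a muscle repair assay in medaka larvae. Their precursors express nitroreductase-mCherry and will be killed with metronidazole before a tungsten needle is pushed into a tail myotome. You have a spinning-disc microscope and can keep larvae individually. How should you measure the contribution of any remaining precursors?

Here too, labelled cells lie beside unlabelled ones that could inherit their signal and be misclassified.

| Part | Culture | Larva |
|---|---|---|
| Donor | T cell | Dying precursor |
| Marker | CD3 | mCherry |
| Recipient | Natural killer cell | Possibly an injured fibre |
| Error | Real cells discarded | False repair counted |

In ablated zebrafish, wounding can briefly turn existing fibres red without fusion, probably through uptake of released protein. In medaka this is a suspicion to test.

Image treated and vehicle larvae, with wounded and unwounded myotomes, before injury, hours afterwards and daily for about three days. Uptake should appear as rapid, fading colour confined to wounds in ablated animals. Exclude any such fibres, along with those already red. Count lasting new label within the repair window set by vehicle medaka, and check doubtful cases for fusion by imaging every ten minutes.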